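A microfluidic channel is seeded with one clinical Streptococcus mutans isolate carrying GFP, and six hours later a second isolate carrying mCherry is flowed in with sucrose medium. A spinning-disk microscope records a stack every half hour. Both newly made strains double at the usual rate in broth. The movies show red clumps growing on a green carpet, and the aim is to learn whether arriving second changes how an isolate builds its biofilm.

The latecomer has only ever been filmed in red. Its shape therefore combines isolate, arrival order and construct. An mCherry construct can aggregate one isolate yet spare another, though how often is unknown, and doubling times say nothing about shape.

Separating these causes requires changing the label while holding the isolate fixed. Make both isolates in both colors, and film each alone under the same flow. Counterstain at the end and compare coverage, clump size and thickness with the unlabeled parents across three independent runs. Test arrival order using only versions that match their parents.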